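A small interferon response in glioblastoma cells is easily read as the sign of a feeble compound. But if the medium contains human platelet lysate, the pathway may be running before any compound arrives. The responsible ingredient is unknown, and the raised baseline probably compresses the response.

High cytokine counts from immunized mice's spleen cells, cultured without peptide, invite another misreading: that the cells were active in the animal. A proprietary medium can itself stimulate them, possibly by cross-reaction. Neither experiment has a truly unstimulated control.

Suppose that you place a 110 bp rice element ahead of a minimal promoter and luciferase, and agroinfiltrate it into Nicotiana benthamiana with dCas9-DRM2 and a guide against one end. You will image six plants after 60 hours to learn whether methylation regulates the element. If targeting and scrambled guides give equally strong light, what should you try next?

This design adds an input inside a living system capable of providing it. The more the system provides, the less difference the addition makes.

| Part | Glioblastoma | Spleen cells | Leaf |
|---|---|---|---|
| Addition | Compound | Peptide | Targeted methylation |
| Other source | Lysate medium | Proprietary medium | Probably host enzymes |
| Affected control | Vehicle | No peptide | Scrambled guide |

Equal light could therefore be a false negative, although weak DRM2 or a poorly placed guide could also explain it. There is no medium to swap here, so the first move is to erase the mark at the element.

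Try targeted demethylation, which can reveal regulation that a methyltransferase leaves hidden. Pair dCas9-TET1, dead TET1 and dCas9 alone with separate central, terminal and scrambled guides, within leaves. Divide the targeting-to-scrambled ratio for active TET1 by that for dead TET1. Values reliably below one mean that methylation supports activity, and values above one mean that it represses. Confirm editing by bisulfite sequencing, and if the leaf appears saturated, take the methyltransferase test to Saccharomyces cerevisiae, where DNA starts unmethylated.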